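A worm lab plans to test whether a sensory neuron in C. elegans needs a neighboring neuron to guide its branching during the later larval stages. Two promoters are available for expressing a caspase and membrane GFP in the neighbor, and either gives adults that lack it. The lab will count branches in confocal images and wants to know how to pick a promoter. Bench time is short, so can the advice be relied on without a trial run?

Pick the promoter that leaves the least of the neighbor during branching while preserving the surrounding tissue.

The reason follows from how the images arise. Fluorescence at any age reflects the labeled material still present, multiplied by staining and imaging efficiency. Dividing mean GFP by a mean counterstain signal, at matched region and depth, corrects for imaging differences. Normal material also changes with age, so the reference must be a same-stage control:

Fraction remaining = (GFP/counterstain in ablated worms) / (GFP/counterstain in controls).

Two promoters can both give zero in adults yet differ greatly earlier. Cells that have not switched on the promoter are invisible, so apparent loss needs an independent label.

You can rely on this calculation without a trial, and on the rule that unchanged branching supports independence only while the neighbor was largely gone. You cannot borrow the timing. Signal persists for days in pupal fly T4 neurons expressing hid, but that rate is not established for worms. Measure both lines during branching before committing to either.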